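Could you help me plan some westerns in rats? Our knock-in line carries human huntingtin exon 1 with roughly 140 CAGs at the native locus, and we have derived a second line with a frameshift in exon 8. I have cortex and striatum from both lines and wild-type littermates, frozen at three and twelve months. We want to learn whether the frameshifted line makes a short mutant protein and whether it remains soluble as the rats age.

The usual approach is to probe with the polyglutamine antibody 1C2 and look at the predicted mass. However, 1C2 can miss short mutant huntingtin at endogenous levels, and the predicted product may never appear. I would use mEM48 on nitrocellulose.

1. Confirm the frameshift by sequencing, and check that the mEM48 epitope, just beyond the human proline-rich region, is preserved.
2. Begin with the three-month tissue for soluble protein. Expect older samples to shift toward aggregates, with striatum leading.
3. Sonicate in RIPA containing protease inhibitors, and load whole lysate on a 4-12% or 4-20% Tris-glycine gel.
4. On that gel, include wild-type rat, unedited knock-in rat, and exon 1 transgenic mouse lysate with a similar repeat. The transgenic signal will be far stronger.
5. Transfer to nitrocellulose, since PVDF can lose the small fragment while larger forms look fine. Keep the stacking region, where aggregates remain.
6. Apply mEM48 at 1:50, then titrate against positive and wild-type lysates, as stocks differ in strength. It detects both the soluble and aggregated forms you need.
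7. Look for a band near 50 kDa that aligns with the exon 1 control. Trust that control over the markers, because migration depends on repeat length and gel chemistry. On Tris-acetate, the fragment can run near 100 kDa.
8. Require the band to be absent from wild type. Frameshifted animals should keep it while losing full-length mutant protein and the ladder of larger fragments.
9. Report it as exon 1-sized. Comigration does not map its end, and either proteolysis or incomplete splicing could generate it.

This advice comes from mice, the membrane evidence is thin, and laboratories have had mixed results. Before committing your rat samples, split one young knock-in lysate and the controls across both membranes and both antibodies.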